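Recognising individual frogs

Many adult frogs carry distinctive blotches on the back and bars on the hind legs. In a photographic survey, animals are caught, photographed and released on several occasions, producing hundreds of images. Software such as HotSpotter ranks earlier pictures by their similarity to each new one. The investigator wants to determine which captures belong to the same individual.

The most important measure is to photograph the frog underwater while it is held in a standard pose. Drying it and letting it sit seems sufficient, but muscles and uneven skin cast shadows even in shade, masking pigment and offering false features. Water removes most of this shading and the gloss. Restraint reveals leg markings that a sitting frog hides and a swimming frog displays inconsistently.

1. Wash off dirt in a separate bath.
2. Pour enough clean, amphibian-safe water into an unpatterned container to cover the animal. Renew it whenever bubbles or debris appear.
3. Ask an assistant to take the ankles and immerse the frog briefly, back upwards. The legs should be drawn gently behind it, neither twisted nor fully extended, with no fingers over the lower-leg pattern.
4. Shade the container with an umbrella. With the flash off and the water still, photograph the entire frog perpendicular to its back.
5. Pick the best frame. Since skin can lighten or darken within weeks, keep several preset exposure curves and use the one that shows the pattern most clearly.
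6. Select the body and legs in a consistent orientation, accepting fingertips if cropping would sacrifice markings.

Next, query confirmed recaptures against a database of realistic size containing one true match apiece. The false rejection rate at rank k equals the true matches ranked worse than k divided by all true pairs queried. Compute it at 1, 10 and 20 to choose how many candidates to examine. Inspect failures for features on shadows or background, and give observers some unmatched queries to reveal false acceptances.

Lone workers, or those handling fragile animals, can photograph frogs free in water and examine at least ten candidates, expecting to recover roughly nine matches in ten. Dry, restrained frogs do about as well at that depth, so combining water and restraint mainly helps put the correct match first.

The supporting evidence is narrow. Repeat the performance check outdoors, between years or in species other than the agile frog.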